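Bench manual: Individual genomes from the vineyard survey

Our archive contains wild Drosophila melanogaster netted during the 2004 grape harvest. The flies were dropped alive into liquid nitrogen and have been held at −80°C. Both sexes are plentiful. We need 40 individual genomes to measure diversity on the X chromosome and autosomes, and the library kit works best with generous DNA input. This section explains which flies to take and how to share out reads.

Larger flies can be the worse choice among old pinned specimens. There, preservation seems to outweigh mass, so even a 1 mg male can sequence well while females more often disappoint, perhaps from decaying longer as they air-dry. That finding is tentative and varies among labs. Our flies were frozen alive and never passed through slow drying, so select them in the ordinary way.

1. Take females. They generally provide more DNA and carry two X chromosomes at full depth.
2. Keep them on dry ice until lysis, because thawing lets nucleases act.
3. Extract with the standard protocol. Measure yield and fragment size in the first few, which will confirm that storage has kept the DNA sound.
4. Pool libraries in equal molar amounts and use our normal read length, since there is no reason to expect very short inserts.
5. Keep the routine allowance for repeats, with no extra for sex or size. Spend it on whichever libraries fall short in the run's coverage report.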